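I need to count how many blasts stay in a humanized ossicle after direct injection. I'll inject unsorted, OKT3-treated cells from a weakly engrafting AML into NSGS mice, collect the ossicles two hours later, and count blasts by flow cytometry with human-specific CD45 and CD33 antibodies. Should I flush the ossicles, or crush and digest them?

Mouse cells won't inflate the count, because your antibodies are human-specific. More interesting is that you're putting antibody-coated bystander cells into tissue, where they probably escape clearance more easily than in blood. With weak AML, T cells can outlast OKT3 this way and cause graft-versus-host disease. Reports are mixed, so anyone running long experiments should check CD3, and favour intravenous delivery.

That harm takes weeks of expansion, though, and you harvest at two hours. T cells may well be there, but they fall outside your CD33 gate. Inject locally as planned. Crush and digest each ossicle, since flushing leaves adherent cells behind, then add counting beads and express recovered blasts as a fraction of those injected.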